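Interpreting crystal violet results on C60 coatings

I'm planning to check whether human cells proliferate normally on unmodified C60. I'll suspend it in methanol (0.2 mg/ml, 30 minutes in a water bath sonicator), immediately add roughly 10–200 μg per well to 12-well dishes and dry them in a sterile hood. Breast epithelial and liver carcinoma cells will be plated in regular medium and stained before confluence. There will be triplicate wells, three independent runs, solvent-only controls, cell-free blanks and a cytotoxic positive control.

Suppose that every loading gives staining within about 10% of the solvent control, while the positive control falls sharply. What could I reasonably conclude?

You could conclude that unmodified C60 coatings, at 10–200 μg per well, have no substantial effect on the net growth of either cell type over the period tested. Report the confidence intervals from the three independent runs to show how small an effect you can exclude.

Crystal violet measures attached cell mass, so appreciable growth arrest, death or detachment would lower the signal. Staining before confluence prevents slower cultures from catching up at a plateau, the blanks account for dye held by the coating, and the positive control shows that the assay detects harm. The absence of a decline across a twentyfold loading range strengthens the result.

Could sonication have turned the C60 into a derivative? That would require a sizeable fraction to react, but C60 is barely soluble in methanol and unreactive towards it under these mild conditions. Thirty minutes in a bath mainly breaks up clumps, leaving nearly all the molecules inside crystals, and the methanol then evaporates. It is reasonable to describe the cells as proliferating normally on unmodified C60.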